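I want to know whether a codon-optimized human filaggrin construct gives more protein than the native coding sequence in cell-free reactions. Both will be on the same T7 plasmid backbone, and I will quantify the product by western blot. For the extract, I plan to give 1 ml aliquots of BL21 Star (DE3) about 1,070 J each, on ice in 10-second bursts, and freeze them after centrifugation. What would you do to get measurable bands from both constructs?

Each band reflects both the coding sequence and the activity of the extract that translates it. Your energy over-sonicates the cells and lowers that activity, which could leave the weaker construct too faint to quantify.

The best preparation for filaggrin is about 540 J/ml, frozen directly after clarification. For any lysate that does receive 1,070 J/ml, add a run-off. Hold the clarified lysate for 1 hour at 37°C, centrifuge it at 12,000 RCF for 10 minutes at 4°C, and freeze the supernatant. People normally leave this out for T7 work in your strain, and warming an overheated lysate sounds pointless, but at that energy it increases filaggrin yield. Test both constructs in the same batch, so that extract quality cannot pass for a codon effect.

Is the rescue certain to work? You can expect more protein, but you cannot count on matching a moderately sonicated extract. An untreated aliquot will show how much you gained. Halve the energy for this comparison, and use run-off to salvage any high-energy lysate.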